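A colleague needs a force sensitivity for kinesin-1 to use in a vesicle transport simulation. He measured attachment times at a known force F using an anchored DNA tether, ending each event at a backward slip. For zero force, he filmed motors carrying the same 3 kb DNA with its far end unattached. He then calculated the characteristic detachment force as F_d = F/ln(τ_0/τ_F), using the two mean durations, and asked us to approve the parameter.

The zero-force duration needs checking first. Matching the DNA seems a fair control because its drag is negligible, but free DNA slows a detached motor's escape. The motor can probably rebind unseen, merging runs. Under tension, recoil exposes detachments as slips, unless they fall below the detection limit. His two measurements may therefore count endings differently.

Expect the free-DNA duration to be inflated by roughly a third to a half. A factor of 1.5 adds about 0.4 to his logarithm, making F_d too small and the simulated motors too sensitive to load.

He should label the DNA in a second color and score carriers and bare motors separately in the same movies. After fitting both with one minimum duration and bootstrapping their ratio, he should recalculate F_d using the bare value and report both references. The tethered durations should receive no such correction.

The factor is uncertain and rebinding is inferred, so he should measure his own ratio and see whether shorter DNA reduces it.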